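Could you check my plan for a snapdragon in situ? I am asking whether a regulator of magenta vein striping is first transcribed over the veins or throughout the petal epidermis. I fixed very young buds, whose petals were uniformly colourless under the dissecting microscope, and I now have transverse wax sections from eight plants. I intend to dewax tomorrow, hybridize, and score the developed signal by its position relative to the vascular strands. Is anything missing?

Go ahead and dewax tomorrow as planned. An extra round of photography matters when petals are already coloured at fixation and you want to compare that colour with expression. Snapdragon pigment can persist in wax and then be lost during dewaxing and hybridization, taking the best reference with it. Your petals had no colour when you collected them, so there is no pattern to rescue. Your reference is the vasculature, which will still be there when the signal develops.

Run a sense probe on neighbouring sections, and include a probe for a broadly expressed gene to show that RNA is detectable across the epidermis. Photograph the finished slides at constant settings. Identify the strands by anatomy, then score epidermal cells above and between them, treating each plant as one replicate. Avoid oblique sections, which make it hard to tell which cells overlie a strand.

Report the result as expression relative to veins at this stage. Establishing where transcription first begins may require a series of bud sizes.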